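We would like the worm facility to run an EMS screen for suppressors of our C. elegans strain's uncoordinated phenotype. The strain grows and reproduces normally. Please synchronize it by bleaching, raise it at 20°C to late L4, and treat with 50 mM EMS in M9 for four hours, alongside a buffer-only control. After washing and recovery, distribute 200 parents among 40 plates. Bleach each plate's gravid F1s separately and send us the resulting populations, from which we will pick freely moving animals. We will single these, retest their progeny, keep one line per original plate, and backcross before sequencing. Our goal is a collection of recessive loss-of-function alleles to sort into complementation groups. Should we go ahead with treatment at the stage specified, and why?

A late L4 hermaphrodite has a well-expanded germline but has not yet begun fertilizing eggs. EMS given then reaches many nuclei that will soon contribute to offspring, so I expect the F1s to carry largely independent mutations. Much younger larvae have fewer germ cells, and a mutation in one could be copied into many siblings. Older adults would already be using up their broods. Four hours at 50 mM is a conventional exposure that balances mutation yield against fertility.

I would worry about timing if the uncoordinated strain developed slowly or had small broods, since the animals might be at the wrong stage or leave too few descendants. You say it grows and reproduces normally, which removes that concern, and the buffer control will help distinguish harm from handling from harm caused by EMS.

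Next I ask whether the animals you receive can show a recessive phenotype. The treated parents produce F1s that are heterozygous for new mutations. Those F1s fertilize themselves, so bleaching them when gravid releases F2 embryos, and about a quarter of a carrier's offspring will be homozygous for a given suppressor. You will therefore be screening the right generation. Bleaching also removes the older animals, and any dominant suppressors that turn up should reveal themselves during backcrossing.

Repeated recovery of one mutation could make a complementation group look larger than it is, but the plates stay separate and you keep only one line from each, so the retained alleles should be independent. An animal that moves well by chance should fail the progeny retest, and backcrossing will clear much of the unrelated damage before sequencing. I cannot predict how many suppressors you will find, because that depends on how many genes can be lost to relieve this particular defect, but changing the stage would not improve those odds.

I am confident that late L4 suits your goal, so we should go ahead with the treatment as specified.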